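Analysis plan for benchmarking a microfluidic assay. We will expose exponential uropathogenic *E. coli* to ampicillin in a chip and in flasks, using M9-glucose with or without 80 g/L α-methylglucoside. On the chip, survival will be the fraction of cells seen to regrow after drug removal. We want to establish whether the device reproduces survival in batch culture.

The flask reference will be most probable number (MPN). In at least one such strain, LB colony counts fall roughly 50-fold below imaging without the additive but match it with the additive. Plating could therefore overstate protection and discredit a sound chip.

Washed samples will undergo triplicate serial dilution, 50 µL into 450 µL of their own medium without ampicillin. After several hours plus about 28 doublings, we will derive MPNs from positive wells and divide treated by pretreatment values. We will accept chip agreement within about fivefold in both media.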